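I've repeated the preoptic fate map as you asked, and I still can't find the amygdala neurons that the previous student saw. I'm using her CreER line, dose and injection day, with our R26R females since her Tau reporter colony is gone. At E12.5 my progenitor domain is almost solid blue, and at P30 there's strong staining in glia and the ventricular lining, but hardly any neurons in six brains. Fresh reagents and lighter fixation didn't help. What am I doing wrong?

Probably nothing. The likeliest cause is the reporter swap, since your timing matches hers and your E12.5 staining shows that induction works. Tau reporters express strongly in neurons, usually with nuclear lacZ. R26R labels most forebrain neurons with suitable drivers, but may miss some in certain lineages, for unknown reasons. Evidence for this is mixed, so test it in your line before ruling out an amygdala contribution.

Check your P30 amygdala sections at high magnification for tiny cytoplasmic dots, then stain spares for beta-galactosidase and NeuN, alongside her old tissue if any remains. Blue cells reaching the amygdala at E15.5 to E18.5 would suggest that you're losing the signal later, but R26R may miss neurons even then.

Rather than repeating R26R at P30, reimport the Tau line and compare it with your existing brains, matching age, tamoxifen and section levels. Neurons seen only with Tau point to an R26R false negative. Keep R26R for progenitors, which Tau misses. Crossing to Ai14 is an alternative. Include a no-tamoxifen control, because Ai14 recombines readily. If neurons are still missing, try inducing a day earlier and recheck the anatomy on her slides.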